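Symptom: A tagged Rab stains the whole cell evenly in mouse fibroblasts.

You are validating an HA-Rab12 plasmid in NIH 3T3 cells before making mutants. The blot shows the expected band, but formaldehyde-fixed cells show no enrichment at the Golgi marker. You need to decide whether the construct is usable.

Likely cause: Fixation has trapped surplus cytosolic Rab12, which covers the Golgi signal. This happens with a tag at either end, and detergent cannot release the protein once it is crosslinked.

Remedy: Extract the cells before they meet fixative.

1. Wash live cells twice in cold 1× buffer (110 mM potassium acetate, 20 mM HEPES at pH 7.2, 2 mM magnesium acetate).
2. Add 40 µg/mL digitonin in that buffer for 5 minutes on ice.
3. Rinse gently in 1×, leave in 5× buffer for 5 minutes, and rinse in 1×.
4. Fix and stain normally.

Verification: These conditions come from HeLa images and have had mixed success elsewhere, so test them alongside unextracted and untransfected fibroblasts. Soluble GFP should leave the cytoplasm while the Golgi keeps its shape.

Adjustments: If GFP stays, raise the digitonin dose or time. If cells lift, lower them. If Rab12 vanishes, replace the 5× buffer with 1×. Golgi staining supports keeping the plasmid, although it does not prove normal prenylation.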